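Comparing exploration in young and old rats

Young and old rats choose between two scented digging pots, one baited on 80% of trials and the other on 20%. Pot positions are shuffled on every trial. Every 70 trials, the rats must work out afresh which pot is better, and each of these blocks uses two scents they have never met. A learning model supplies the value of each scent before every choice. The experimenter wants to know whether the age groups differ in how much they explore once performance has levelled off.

The standard score is the proportion of choices of the lower-valued option, and it can mislead after a reversal. There, habit can keep an animal on its former favourite for dozens of trials after the fitted values cross, and those choices count as exploration. These rats, however, start each block with unfamiliar scents in shuffled positions, so no former favourite is on offer. Use the standard score. For each rat, divide the number of lower-valued choices on plateau trials by the number of plateau trials, then compare the age groups.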